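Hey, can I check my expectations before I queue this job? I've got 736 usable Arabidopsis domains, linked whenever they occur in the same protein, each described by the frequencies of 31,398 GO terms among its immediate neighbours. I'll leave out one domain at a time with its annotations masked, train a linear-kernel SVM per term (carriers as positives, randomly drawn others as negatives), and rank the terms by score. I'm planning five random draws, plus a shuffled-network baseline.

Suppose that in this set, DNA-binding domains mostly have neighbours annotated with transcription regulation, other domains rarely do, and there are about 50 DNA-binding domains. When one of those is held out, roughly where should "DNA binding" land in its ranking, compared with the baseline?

The signal starts in the neighbours' annotations, so masking the held-out domain leaves its transcription regulation feature intact. About 49 positives remain for training, mostly sharing that feature, while random negatives rarely have it. Most of the 31,398 columns are always zero and contribute nothing, so the SVM should give the informative feature a strong positive weight.

A linear kernel could miss interactions, but that would matter only if DNA binding depended on combinations of individually uninformative features. Here one feature already largely separates the classes, which suits a linear model.

At the ranking step, scores from separate SVMs are not perfectly comparable, and related terms such as transcription regulation or nucleus may respond to the same neighbours. That could cost a few places, but is unlikely to bury such a well-supported term.

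Expect "DNA binding" near the top for most of these domains, roughly in the first few to ten places across draws. The minority lacking the characteristic neighbours will do worse. Shuffling breaks the association, so the term should fall much lower and vary widely among the trainable terms, although its frequency may keep it above the middle.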